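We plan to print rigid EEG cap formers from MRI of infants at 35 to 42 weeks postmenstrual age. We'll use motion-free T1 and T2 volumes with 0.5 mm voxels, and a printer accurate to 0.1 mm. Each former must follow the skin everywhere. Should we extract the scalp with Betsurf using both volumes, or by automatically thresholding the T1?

Printing tolerance is the usual concern, but yours is a fifth of a voxel.

I would look harder at asking two images to settle one edge. When one source is clear and the other vague, a combined estimate can be worse than the clear source alone. Newborn scalp shows well on T1 and less well on T2, which probably tugs the fit off the skin. I can't say whether you would get bumps or dents, but the printer would faithfully copy either, and you might blame the cap design for the poor fit.

Take the thresholding route. Giving Betsurf the T2 can almost double its mean scalp error, with local misses of a centimetre or so. Thresholding is about as good as T1-only Betsurf on average, and its worst misses tend to be much smaller.

Pick the T1 threshold that maximises between-class variance, fill the head mask in all three planes, and extract a boundary one voxel thick. The evidence is limited, so before printing, hand-trace about three infants at each of four ages. Compare thresholding and T1-only Betsurf against those tracings, and if their means are similar, print from whichever has the smaller 95th-percentile and maximum errors.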